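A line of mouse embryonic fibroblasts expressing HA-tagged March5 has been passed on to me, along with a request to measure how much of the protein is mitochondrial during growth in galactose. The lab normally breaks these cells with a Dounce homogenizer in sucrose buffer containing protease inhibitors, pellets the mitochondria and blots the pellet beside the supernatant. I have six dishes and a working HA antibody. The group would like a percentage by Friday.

With four transmembrane segments, March5 sounds certain to pellet, but I cannot count on that. In human cells, a substantial share of the overexpressed, tagged protein can turn up in the cytosolic fraction even when microscopy places it on mitochondria. Our routine preparation could therefore give me too low a percentage, and there is no fixed loss that I could correct for.

The suspected cause is p97/VCP, an ATPase that pulls March5 out of membranes and may go on doing so in a homogenate. Our protease inhibitors would not stop it. The main change I need is in the buffer.

1. I will divide one harvest in two. One half gets lysis buffer containing the p97 inhibitor NMS-873, starting at 10 µM, and the other gets vehicle. The growing cells get no drug, since it would block real relocation.
2. I will homogenize both quickly on ice and remove the nuclei.
3. I will collect a mitochondria-rich pellet at 3,000 × g, spin its supernatant at 100,000 × g for a peroxisome-rich pellet, and save the remaining liquid.
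4. I will blot equal cell equivalents of input and all fractions for HA, TOM20, PMP70 and LDH. Some peroxisomal PMP70 belongs in the first pellet, but mitochondrial TOM20 should be nearly absent from the second. LDH marks the cytosol.
5. After checking that the three March5 signals add up to the input, I will divide each by their sum. The final supernatant gives the released share. Separately, the second pellet divided by both pellets gives the peroxisome-rich share.

Less soluble March5 with the drug would point to release after lysis. If nothing changes, I will titrate the drug and see whether the soluble band grows as the homogenate stands. Clean TOM20 lanes cannot decide this, because March5 can leave on its own.

The inhibitor's benefit has not been separated from that of the stepwise spins, and mouse cells may behave differently, so the vehicle sample matters. I will also image intact fibroblasts, with an endogenous tag if possible, before reporting a location.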